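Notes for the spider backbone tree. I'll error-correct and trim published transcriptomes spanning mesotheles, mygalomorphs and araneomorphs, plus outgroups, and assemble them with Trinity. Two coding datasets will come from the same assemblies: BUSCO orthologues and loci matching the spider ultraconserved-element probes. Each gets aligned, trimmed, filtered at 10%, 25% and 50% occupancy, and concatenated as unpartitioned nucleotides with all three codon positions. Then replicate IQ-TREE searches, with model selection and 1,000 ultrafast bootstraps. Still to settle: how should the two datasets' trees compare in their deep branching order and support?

Spider ultraconserved-element probes mostly target exons, and matches recovered from transcriptomes are transcribed sequence, without the introns and other genomic flanks obtained by capture. BUSCO loci are also conserved protein-coding genes. The two datasets therefore sample similar sequence from identical assemblies, probably with some genes in common.

Third positions will be substantially saturated at this depth, and an unpartitioned model handles that imperfectly. Both matrices share this treatment, however, and retain slower first and second positions, so it gives little reason to expect different major splits. It does mean that agreement is not independent confirmation.

I expect largely the same deep branching order, with Mesothelae sister to Mygalomorphae plus Araneomorphae, and ultrafast bootstraps at or near 100 for those clades. Any disagreements should concentrate on short internodes, particularly within araneomorphs. Support there will probably favour whichever matrix has more informative sites, and may fall at 50% occupancy as loci are lost. I'll compare the trees node by node at each threshold and report conflicting branches as unsettled.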